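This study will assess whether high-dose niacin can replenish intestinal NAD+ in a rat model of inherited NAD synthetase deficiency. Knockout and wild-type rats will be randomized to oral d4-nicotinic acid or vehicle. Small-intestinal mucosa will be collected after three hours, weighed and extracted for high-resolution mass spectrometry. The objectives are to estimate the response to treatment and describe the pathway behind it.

**Primary endpoint.** The endpoint is the difference in total NAD+ per tissue mass between treated and vehicle knockouts. Deuterium incorporation is not required for a positive finding.

**Atom mapping.** The Preiss–Handler pathway preserves the administered ring but needs the missing enzyme. Alternatively, BST1 can substitute endogenous nicotinamide for the labeled base of nicotinic acid riboside (NAR). This produces unlabeled nicotinamide riboside (NR), which enters NAD+ independently of the synthetase. An enrichment endpoint could therefore score an effective treatment as inactive.

**Procedure.**

1. We will measure NAD+ M+0 through M+4 against calibration standards, correct for natural isotope abundance, and report nmol/g.
2. For each rat, labeled NAD+ will be the sum of M+1 through M+4. Adding M+0 gives the total.
3. Separately by genotype, we will estimate Δ = mean(treated) − mean(vehicle) for total, unlabeled and labeled NAD+, with Welch 95% confidence intervals.
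4. An interval for Δtotal lying above zero will indicate pool expansion.
5. We will quantify NAR, NR and nicotinamide isotopologues in the same extracts.

**Route assignment.**

- A predominantly labeled gain will indicate ring retention and, in wild types, validate the tracer. We expect mostly M+3 because one deuterium is lost in redox cycling.
- A gain approximately equal to ΔM+0 will support base exchange if labeled NAR and unlabeled NR also increase.
- An unlabeled gain lacking those changes will be reported as unresolved, because decreased consumption could produce it.
- If nicotinamide carries label, labeled NAD+ will not be taken as proof of direct incorporation.

**Limitations.** Support for the bypass comes from sparse mouse data, so its operation in rats must be tested here. BST1's Km for NAR is in the low millimolar range, and we will not extrapolate to dietary intakes or other organs. Attribution to BST1 would require loss of the response in rats lacking both enzymes.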